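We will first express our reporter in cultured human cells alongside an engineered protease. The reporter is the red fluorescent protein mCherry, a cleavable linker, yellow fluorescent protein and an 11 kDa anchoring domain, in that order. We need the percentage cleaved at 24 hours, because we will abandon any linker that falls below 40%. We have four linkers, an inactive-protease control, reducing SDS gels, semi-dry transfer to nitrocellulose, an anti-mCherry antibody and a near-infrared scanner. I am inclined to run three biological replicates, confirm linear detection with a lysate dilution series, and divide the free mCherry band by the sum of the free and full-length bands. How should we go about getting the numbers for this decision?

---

Your ratio assumes that the two bands preserve the proportions present in the cells at 24 hours. The first threat is the protease itself, which need not stop at harvest. A mild lysis buffer releases anchored reporter and mixes it with enzyme, and standard inhibitor cocktails miss some proteases. Cleavage in the tube would inflate your result, and the inactive control could not reveal it.

Denaturing immediately prevents that, but mCherry has its own chemistry. Its mature chromophore contains an acylimine bond that hydrolyses on boiling, splitting the backbone and removing roughly 8 kDa. Your 65 kDa reporter can therefore give a band near 57 kDa, and free mCherry one near 19 kDa. If both forms lose the same fraction, the ratio of intact bands survives. However, newer molecules are less mature and break less, so the cancellation may be imperfect, which favours gentle heating.

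Next, the proteins leave the gel at different rates. In semi-dry transfer, 27 kDa mCherry generally moves out more readily than the full reporter, although it can also pass through the membrane. If it is recovered twice as efficiently, a true 30% reads as 60 divided by 130, or 46%, and a failing linker passes. Replicates would repeat this error, and both bands could still dilute linearly.

Synthesis and degradation also continue throughout the experiment, so a longer-lived product accumulates disproportionately. That would distort a cleavage rate, but you asked for the proportion present at 24 hours, so I would set it aside.

Keep your three replicates and dilution series, with two precautions. Harvest directly into reducing SDS buffer and heat identically at about 70°C. Then run standards on each blot, mixing uncleaved and fully cleaved reporter to give 0, 20, 40, 60 and 100% cleavage, with stocks matched by mCherry fluorescence before denaturation. Read your ratios against that curve. I cannot predict the size of the bias, but I am fairly confident it could change a borderline decision.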